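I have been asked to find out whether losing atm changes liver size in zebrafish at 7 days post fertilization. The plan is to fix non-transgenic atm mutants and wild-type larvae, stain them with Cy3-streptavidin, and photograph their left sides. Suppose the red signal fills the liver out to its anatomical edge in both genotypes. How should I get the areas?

I should trace the left lobe on Cy3 in every larva, using one boundary rule. That would mislead me if one genotype lost the signal while keeping the tissue, as can happen by day 7 in livers overexpressing UHRF1-EGFP. Streptavidin binds biotin, so its outline depends on what the cells contain. Here, though, the stain reaches the organ's edge in mutants and wild types alike, which makes stained area a fair measure of lobe area. I have no need for a reporter cross. I will stain the groups together and compare their Cy3 areas.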